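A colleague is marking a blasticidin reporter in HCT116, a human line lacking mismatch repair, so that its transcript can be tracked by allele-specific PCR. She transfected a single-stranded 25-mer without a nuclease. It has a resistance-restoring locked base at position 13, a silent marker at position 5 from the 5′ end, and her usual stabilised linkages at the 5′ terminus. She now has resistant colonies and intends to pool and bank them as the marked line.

Stabilising the terminus and trusting selection is customary, but neither secures the marker. An endonuclease apparently cuts within the annealed 5′ arm, so many resistant colonies, probably most, will be unmarked. She should reorder with phosphorothioates at linkages 5–6, 6–7 and 7–8 only, directly between the marker and the selected base. Starting the block further inward would leave room for a separating cut. This rescue is known from one mouse reporter, so she should compare protected and unprotected oligos in her human cells and bank only clones confirmed by sequencing.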